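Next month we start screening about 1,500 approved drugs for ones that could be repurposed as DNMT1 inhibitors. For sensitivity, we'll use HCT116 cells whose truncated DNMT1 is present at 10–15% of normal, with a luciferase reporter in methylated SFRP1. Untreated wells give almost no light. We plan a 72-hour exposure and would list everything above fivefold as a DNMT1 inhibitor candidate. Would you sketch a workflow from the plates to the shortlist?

Build the workflow around a direct measurement of methylation, because your fivefold list is likely to overcount demethylating drugs. In these cells, EZH2, EED and class I HDAC inhibitors can each give roughly tenfold activation or more with the promoter still methylated, and approved-drug collections commonly include HDAC and EZH2 inhibitors. Dark untreated wells do not protect you from this.

1. Before screening, expose the reporter line and parental HCT116 to vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine for 72 hours, and measure expression. Methylated genes in the parent should respond no more than moderately to the two histone-directed drugs. If either activates your line, expect hits that do not demethylate. If you cannot fit this in, assume that you will get some.

2. Screen with vehicle and decitabine on every plate, and retest the positives. Do not try to sort mechanisms by raising the cutoff. DNMT1 inhibitors can give anything from a fewfold to a few hundredfold, depending on dose, so the ranges overlap. These sizes come from a particularly responsive clone, so take your scale from your own controls.

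3. For a more selective view, screen the drugs singly in parallel on a UCHL1 reporter in HCT116 cells that retain about 20% of their UHRF1. Give priority to drugs that score in both.

4. For every lead, bisulfite-sequence the SFRP1 promoter in treated and vehicle cells, at the dose and time that produced the signal. Do this regardless of the outcome of step 1.

5. If expression rises while methylation stays level, move the drug to a separate list. You can follow it up with qPCR of the native gene and ChIP for H3K27me3 and H3K27ac.

6. Shortlist only the drugs that reduce methylation, and take those into a DNMT1 enzyme assay to test for direct inhibition.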